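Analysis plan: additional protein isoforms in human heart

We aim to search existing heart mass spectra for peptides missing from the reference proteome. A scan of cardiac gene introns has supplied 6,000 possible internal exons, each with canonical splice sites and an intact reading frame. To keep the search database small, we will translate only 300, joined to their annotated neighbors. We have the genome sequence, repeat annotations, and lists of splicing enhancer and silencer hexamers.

An omitted exon cannot yield a peptide match, so selection limits everything downstream. We will select on motif contrast with each candidate's own flanks. Internal density alone would spend database slots on pseudo-exons in uniformly favorable regions and miss real exons that stand out locally.

1. We will trim 3 nucleotides from both candidate ends and extract 100 intronic nucleotides per side, beyond the nearest 20 upstream and 6 downstream. Candidates under 46 nucleotides, or with introns under 126, will be flagged.
2. For each list, we will scan the three sense-strand segments separately, counting covered positions once.
3. From the covered fractions of the candidate, De, and pooled flanks, Di, we will calculate (De − Di) / max(De, Di), assigning zero when both are zero.

Positive enhancer and negative silencer values favor selection. Cutoffs will be cross-validated on known exons and repeat-free pseudo-exons, starting near +0.14 and −0.22 respectively. Antisense Alu candidates will be judged against Alu pseudo-exons, whose silencer scores also look exon-like.

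We will try ranking by logistic regression on both contrasts and splice-site strength. That combination is untested, so we will compare it with exon-only scoring on held-out controls before translating anything.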